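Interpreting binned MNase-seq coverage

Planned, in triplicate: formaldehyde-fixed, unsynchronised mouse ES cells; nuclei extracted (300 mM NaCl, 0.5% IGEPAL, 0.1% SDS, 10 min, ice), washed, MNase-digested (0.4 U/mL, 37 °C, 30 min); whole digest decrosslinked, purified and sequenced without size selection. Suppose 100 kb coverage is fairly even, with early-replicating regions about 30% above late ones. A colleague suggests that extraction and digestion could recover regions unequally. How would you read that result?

Let's follow the DNA, starting in the cells. Unsynchronised ES cells spend much of their cycle in S phase, so early-replicating regions are present in more copies. Suppose, roughly, that 20% of cells are in G1, 60% in S and 20% in G2/M. A locus copied a fifth of the way through S averages 1.68 times its G1 copy number, while one copied four fifths through averages 1.32. We get about a 27% excess before touching the sample.

Next we fix, extract and wash. Could some regions leave in the supernatant? The DNA is still chromosome-length and crosslinked, so this salt and mild detergent should remove soluble proteins and very little DNA. After digestion, open chromatin may dissolve more readily, which would matter if we discarded a pellet. But we decrosslink the whole digest, so compact chromatin comes along.

We can still lose DNA that is chewed too short to purify or left too long to sequence efficiently. Those losses can vary with accessibility and AT content, but each 100 kb bin averages about 500 nucleosomes. To explain the result alone, they would have to cost late regions nearly a quarter of their relative yield, and copy number leaves little such gap to explain.

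We would read this as broadly even recovery, with the 30% excess mainly reflecting replication copy number. It does not indicate preferential extraction or denser nucleosomes in early regions. If we want occupancy per DNA copy, we can normalise to sonicated genomic DNA from the same cultures, which should largely flatten the difference.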